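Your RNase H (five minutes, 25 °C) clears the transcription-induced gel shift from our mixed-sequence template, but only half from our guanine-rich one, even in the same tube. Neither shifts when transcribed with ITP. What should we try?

Try a longer, warmer digest first. The surviving half is probably still R-loop, since a stable quadruplex in the displaced strand can slow RNase H, especially with short loops between G-runs. This varies with template and enzyme, so check yours. ITP supports an R-loop, but also weakens RNA-containing quadruplexes.

1. Digest at 37 °C for 5, 15, 30 and 60 minutes, with a parallel series at fivefold more enzyme and a no-enzyme control. If the shift clears, adopt those conditions.
2. Run a quadruplex-only marker alongside, made by cooling untranscribed template from 95 °C at 1 °C per minute in 100 mM KCl and 40% PEG-200. On short templates, R-loops should run well above it.
3. Repeat transcription and digestion using lithium instead of potassium or sodium, and compare with 50 mM KCl. Keep the gel free of potassium too. Less resistant material in lithium supports a quadruplex.
4. Label the RNA. If it stays in the resistant band, a protected hybrid or a joint DNA:RNA quadruplex is likely. Transcribing with 7-deaza-GTP plus GMP should remove only the latter. If it leaves, the displaced DNA is probably staying folded.
5. To confirm, make the template by PCR with 7-deaza-dGTP, which prevents DNA quadruplexes while preserving base pairing. Use an end label, as this DNA stains poorly.

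Once the bands are identified, quantify all R-loop bands as a fraction of total DNA in the undigested lane, and report resistance separately. Counting only what clears could miss half your R-loops on this template.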